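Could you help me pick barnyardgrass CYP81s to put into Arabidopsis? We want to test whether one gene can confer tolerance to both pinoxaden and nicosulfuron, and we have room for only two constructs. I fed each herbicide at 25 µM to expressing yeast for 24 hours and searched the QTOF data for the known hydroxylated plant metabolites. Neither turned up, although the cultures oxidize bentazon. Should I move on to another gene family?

Keep these candidates for now, because either blank could conceal a useful enzyme.

1. Search the existing pinoxaden runs for the carboxylic acid at [M+H]+ 347.160. Prolonged feeding can oxidize the alcohol (333.181) through the aldehyde (331.165) until only acid is detectable, and host reductases cannot be relied on to prevent it. Expect a weak signal, compare it with empty vector, and establish its identity by MS/MS. This expectation rests on limited culture conditions, so inspect all three traces.

2. Assay nicosulfuron in microsomes, along with pinoxaden for any clone still negative. Success with bentazon does not show that cells will reveal turnover of another herbicide. Poor nicosulfuron entry is a possible but unproven reason. If the formats disagree, repeat them at equal doses and measure uptake.

3. Choose genes with confirmed turnover of both herbicides, accepting evidence from either format. A microsomal blank does not cancel acid production in cells. Avoid ranking catalytic ability by culture peak area, since specific activity requires microsomes with quantified P450. Your transformed plants will then show whether turnover gives tolerance.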